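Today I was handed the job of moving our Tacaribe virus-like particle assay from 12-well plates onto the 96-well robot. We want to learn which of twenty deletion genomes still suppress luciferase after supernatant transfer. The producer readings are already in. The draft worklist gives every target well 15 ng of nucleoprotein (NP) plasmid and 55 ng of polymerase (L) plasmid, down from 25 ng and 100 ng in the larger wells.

Those doses look smaller, but the wells have about a tenth of the area, so I would be adding six to seven times as much per unit area. Do I want any? Deletion genomes probably inhibit by competing for scarce NP and L. If I flood the targets with both, an active construct could score as inert despite having reduced minigenome packaging.

I will therefore call hits on targets that receive no plasmid, relying on nanoluciferase for sensitivity. The robot can dispense each supernatant onto a supplemented plate as well. For each plate, I will calculate deletion signal divided by that plate's no-deletion signal. Suppression confined to the plasmid-free plate would point to masking.

First I need to see that my plasmid-free control sits well above the background from producers without L, and that diluting its supernatant lowers the counts. If I cannot get enough signal, I will titrate area-scaled helpers and redo the dilutions. I cannot assume that a low dose is harmless, since that is untested.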